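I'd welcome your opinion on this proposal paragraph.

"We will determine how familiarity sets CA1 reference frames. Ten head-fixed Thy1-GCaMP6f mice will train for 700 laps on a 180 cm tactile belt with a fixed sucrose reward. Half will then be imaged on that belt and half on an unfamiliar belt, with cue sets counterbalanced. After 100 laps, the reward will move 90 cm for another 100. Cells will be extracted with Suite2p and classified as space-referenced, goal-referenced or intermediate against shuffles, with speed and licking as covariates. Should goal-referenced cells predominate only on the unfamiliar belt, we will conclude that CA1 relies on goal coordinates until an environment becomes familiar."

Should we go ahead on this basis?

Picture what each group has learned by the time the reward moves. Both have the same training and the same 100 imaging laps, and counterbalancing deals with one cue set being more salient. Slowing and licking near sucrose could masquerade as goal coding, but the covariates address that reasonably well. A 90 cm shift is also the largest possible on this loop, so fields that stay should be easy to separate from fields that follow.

Is familiarity the only thing that differs, though? One group is in the only environment where it has done this task. The other is in its second, and has just found that textures can change while the reward rule holds. That lesson could favour goal coordinates however familiar the second belt becomes. Passing novelty and a lasting effect of order both predict your result, yet "until" claims a recovery that you never observe. Goal bias in second environments varies between laboratories, so it needs testing on your belts.

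I would add a cohort that gets 700 laps on the first belt and 700 on the second before its first reward move. Keep the conclusion if its cell fractions return towards the first-belt values. If goal cells still predominate, report an effect of training history.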